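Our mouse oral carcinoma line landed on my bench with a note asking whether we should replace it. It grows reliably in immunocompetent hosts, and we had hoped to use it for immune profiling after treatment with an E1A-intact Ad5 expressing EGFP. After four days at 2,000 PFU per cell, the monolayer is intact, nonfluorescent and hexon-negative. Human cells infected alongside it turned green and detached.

Cultures like this arise either when virus never enters or when it enters and stalls after early expression. In the latter case, MHC I and CD80 can still climb and tumors can still respond. To distinguish them, I will run an E1A Western at 24 and 48 hours, using those human cells and an immediately rinsed sample as controls. Fresh E1A means we keep the line. I will replace it only if a valid blot stays negative at maximum dose. Since support comes from little prior work, efficacy needs checking in our mice.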